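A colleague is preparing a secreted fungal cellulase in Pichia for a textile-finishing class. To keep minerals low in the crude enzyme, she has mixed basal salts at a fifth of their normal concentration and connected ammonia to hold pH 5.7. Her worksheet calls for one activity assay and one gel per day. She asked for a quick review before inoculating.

Remake the medium with 5 g/L ammonium chloride, added ahead of the pH adjustment. With so little phosphoric acid to neutralize, the current batch takes up little ammonia, and pH control does not guarantee enough nitrogen later. Secreted protein in such cultures can be lost entirely to sudden proteolysis, which a daily assay would reveal only afterward. That risk justifies the extra salt. Experience with this fix is narrow and may not carry over to cellulase, so follow ammonium and band integrity on reducing gels every few hours the first time.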